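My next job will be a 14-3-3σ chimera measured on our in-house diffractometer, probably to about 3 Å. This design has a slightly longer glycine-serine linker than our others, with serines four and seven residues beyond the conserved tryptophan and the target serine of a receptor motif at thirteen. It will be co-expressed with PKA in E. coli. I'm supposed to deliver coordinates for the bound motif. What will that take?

I can't just borrow a peptide model. The evidence is slim, but an apparently phosphorylated linker serine can lie backwards in a neighbor's groove. So I'll trace each tail in a map calculated without peptide, symmetry mates included, counting the tryptophan as zero. At 3.8 Å per residue between alpha carbons, my candidates reach at most 15.2, 26.6 and 49.4 Å. A longer gap eliminates a candidate, while a short gap leaves thirteen possible through looping. Wherever density is weak, I'll refine the survivors identically in both directions and compare omit maps. If thirteen binds forwards, I'll build the motif.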